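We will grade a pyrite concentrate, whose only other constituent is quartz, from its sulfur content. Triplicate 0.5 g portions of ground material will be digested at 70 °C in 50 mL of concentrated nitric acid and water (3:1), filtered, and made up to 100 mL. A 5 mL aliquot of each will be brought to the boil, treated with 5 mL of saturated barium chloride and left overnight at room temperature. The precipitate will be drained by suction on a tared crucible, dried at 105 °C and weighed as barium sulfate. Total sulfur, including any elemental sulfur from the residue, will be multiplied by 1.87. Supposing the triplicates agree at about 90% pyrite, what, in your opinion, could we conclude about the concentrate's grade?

Let's work out what should be on the crucible. Each aliquot represents 25 mg of concentrate, so 90% pyrite gives about 12 mg of sulfur and 88 mg of barium sulfate. The factor 1.87 is right, but each extra milligram of solid adds about one point of grade.

Now let's see what else can precipitate. We never remove the nitric acid, so the aliquot is roughly 6 M in nitrate. Adding saturated barium chloride gives roughly 3 M nitrate and 0.75 M barium. Barium nitrate dissolves to only about 0.35 M in cool water, and much less in this acid. Overnight we should expect it to crystallize, potentially a gram or more, besides being trapped within the sulfate. We then drain without washing, which also leaves dissolved salts behind, and drying at 105 °C removes none of them.

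That bias is ample to change the answer. As written, we would expect an apparent grade well above 100%, so a reading of 90% would itself need explaining. Most of the nitrate must have escaped collection, and just 20 mg remaining would make a 70% concentrate read 90%. Identically treated triplicates could share that error.

We therefore could not conclude that the grade is 90%. It is likely to be lower, by an amount these weights cannot reveal. We should remove nitrate by repeated evaporation with hydrochloric acid, remove or reduce the ferric iron, and precipitate from hot dilute solution with a small excess of dilute barium chloride. Then we wash with hot water until chloride-free, ignite and weigh, checking recovery with a pyrite reference material.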